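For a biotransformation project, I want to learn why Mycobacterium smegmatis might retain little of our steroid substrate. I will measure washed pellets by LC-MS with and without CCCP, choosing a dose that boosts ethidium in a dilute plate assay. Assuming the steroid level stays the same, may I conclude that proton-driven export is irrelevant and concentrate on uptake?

You could conclude only that there was no detectable CCCP effect. With linezolid in Mycobacterium abscessus, an ethidium-raising dose can miss the contribution of a protein from a proton-driven family. That makes your different species and substrate worth checking.

Split a culture and test dye and steroid, each with and without CCCP, at the steroid assay's density, medium and duration. An unresponsive dye calls for trying lower density or other doses. Although genetics cannot prove direct export, retain the exporters as candidates and measure steroid after knockdown and complementation before committing to uptake.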